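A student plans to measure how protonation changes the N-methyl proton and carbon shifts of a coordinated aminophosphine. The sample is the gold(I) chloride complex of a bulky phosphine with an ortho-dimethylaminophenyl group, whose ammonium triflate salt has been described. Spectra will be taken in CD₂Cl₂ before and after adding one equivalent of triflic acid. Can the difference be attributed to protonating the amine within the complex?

Begin with what the subtraction contains. Each shift reflects the whole species present, so the difference, acidified minus neutral, includes every change the acid causes. It represents amine protonation within the complex only if the proton lands on nitrogen and the metal stays on phosphorus.

For the silver chloride complex of this ligand, triflic acid fails both conditions. It protonates phosphorus and displaces silver, so the subtraction would compare a complex with a metal-free phosphonium ion. Meeting the conditions there takes 1 equiv of HCl at −70 °C, with measurements made no higher than −50 °C.

Now apply the same conditions to the student's sample. The metal is gold, and its triflate salt has already been characterised as N-protonated with gold still bound. Both conditions therefore hold with the proposed acid, and nothing is gained by importing the silver procedure.

The student should add the triflic acid, confirm the product against the described spectra, and record both forms at the same temperature and concentration. The differences can then be reported as the protonation shifts of the intact gold complex.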